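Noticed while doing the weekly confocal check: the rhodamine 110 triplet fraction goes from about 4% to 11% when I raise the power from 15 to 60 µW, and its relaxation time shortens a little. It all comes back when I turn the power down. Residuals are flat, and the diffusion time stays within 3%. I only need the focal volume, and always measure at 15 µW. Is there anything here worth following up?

No, this is normal triplet behaviour. Stronger excitation populates the triplet faster, which raises its fraction and shortens the relaxation time. The reversibility, flat residuals and steady diffusion time indicate that bleaching and saturation are not appreciably affecting your calibration.

Carry on at 15 µW, with the usual routine:

- Keep the triplet term in the fit, since omitting it can bias the diffusion time.
- Correct the diffusion coefficient for sample temperature, as it changes by about 2.5% per degree in water.
- Log diffusion time, structure parameter and counts per molecule. A sustained shift beyond your usual weekly scatter would be the reason to check the correction collar and pinhole alignment.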